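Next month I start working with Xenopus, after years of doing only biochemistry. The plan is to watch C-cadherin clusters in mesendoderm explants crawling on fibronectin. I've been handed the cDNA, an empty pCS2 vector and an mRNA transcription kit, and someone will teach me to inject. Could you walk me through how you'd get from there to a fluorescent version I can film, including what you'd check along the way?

I'd clone C-cadherin into pCS2 with its stop codon replaced by a short linker and mNeonGreen or monomeric EGFP, keeping the signal peptide and prodomain. Sequence it, linearize with NotI (check the insert lacks a site), and make capped SP6 mRNA, confirming one band on a gel.

Inject roughly 100, 250 and 500 pg dorsally into the marginal zone at the four-cell stage, with a red membrane marker. Around stage 11, put mesendoderm explants on fibronectin-coated glass in Danilchik's for Amy medium and film at room temperature.

Use the lowest visible dose, since excess cadherin disturbs gastrulation. Check for junctional signal, full-length fusion by western, and blastopore closure and explant speed matching uninjected siblings. Practice dissections on spare embryos first, keeping explants submerged because surface tension destroys them.

If every visible dose disturbs crawling, try deleting extracellular repeats EC2 to EC4 and replacing the cytoplasmic tail with the tag, since keeping the tail risks a dominant negative. This passive reporter is unproven for C-cadherin, so recheck speed and confirm colocalization with full-length protein.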